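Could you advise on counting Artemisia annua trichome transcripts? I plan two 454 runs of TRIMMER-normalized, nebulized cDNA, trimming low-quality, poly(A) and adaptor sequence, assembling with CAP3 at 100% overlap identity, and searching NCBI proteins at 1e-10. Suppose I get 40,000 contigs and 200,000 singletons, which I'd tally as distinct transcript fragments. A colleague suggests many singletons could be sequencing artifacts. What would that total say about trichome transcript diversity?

454 sequencing often miscalls homopolymer lengths, so many reads contain an insertion or deletion that survives trimming. Requiring 100% overlap identity leaves reads from the same transcript unjoined whenever errors or allelic differences remain, and nebulization already scatters each transcript across several fragments.

Your 240,000 sequences would therefore greatly overstate transcript diversity, and would not even be distinct fragments. Your colleague is partly right: most singletons probably come from real trichome RNA, but many look unique only because of errors. A protein match won't remove that redundancy. Reassemble at roughly 95% identity, group sequences by their best gene or protein match, and report those groups as an approximate count.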